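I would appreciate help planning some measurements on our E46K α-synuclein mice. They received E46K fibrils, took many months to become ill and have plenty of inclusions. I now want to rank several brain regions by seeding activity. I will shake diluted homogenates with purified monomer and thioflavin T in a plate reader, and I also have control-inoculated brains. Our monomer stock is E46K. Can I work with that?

Your E46K stock is the sensible substrate. Matching the sequence can prove inadequate when brain seeds are assayed in dividing reporter cells, where slow aggregates may be lost as the culture doubles. Adding A53T is meant to help aggregation keep pace there. Your reaction contains no cells, so whatever grows stays in the well, and that reason for a second mutation does not apply.

Proceed with a standard amplification assay.

1. Filter the monomer to remove existing aggregates.
2. Run an inclusion-positive brain, a control brain and unseeded monomer to confirm that your conditions work. Use them to fix a fluorescence threshold and a cutoff time before spontaneous aggregation begins.
3. Prepare tenfold dilutions from equal tissue weights of each region, with at least four wells per dilution and similarly diluted controls.
4. Estimate the dilution at which half the wells turn positive, and rank regions by seeding doses per milligram.
5. Titrate the original fibrils alongside, so you can judge whether residual injected material could contribute, especially near the injection site.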